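Feeding 2 M NaOH and 2 M HCl into opposite sides of a millimetre-deep well sets floating oil droplets circulating in two counter-rotating vortices. In at least one emulsion, where an amine and an aldehyde form a surfactant in base, the vortices appear even with either precursor left out. Clustering, by contrast, needs both precursors and the base. It is tempting to read flow away from a surfactant source as Marangoni flow, driven by that surfactant's effect on surface tension. That reading can credit your reaction with motion that happens without it, and send you tuning the wrong chemistry.

**What causes each behaviour?**

The product surfactant causes the clustering, although another strong surfactant in the bath can do so without any reaction. The paired vortices depend on the acid and base feeds. They turn away from the base inlet whichever side it is on, and feeding water from both sides gives a roughly four-lobed pattern instead. The product could still affect their speed.

**How do the feeds drive the vortices?**

Buoyancy is one possibility, since the base is about 5% denser than the acid, but it is unproven. The rival is a Marangoni flow unrelated to the product, arising from the emulsifier, the oils, salt or the heat of neutralisation.

**How do I check my own system?**

By default, treat circulation and clustering as separate effects. Keep the feeds and depth fixed, omit each precursor in turn, and record flow pattern, speed and clustering. If circulation persists without the product, do not credit the pattern to it. If it vanishes or slows markedly in both omissions, the product contributes; a change in only one points to that precursor.

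One workable recipe runs each 2 M feed at 90 µL/h into a 12 mm well holding 160 µL, initially at pH 2, while a perpendicular outlet withdraws 180 µL/h. In separate runs, omit the droplets' 400 mM amine or the bath's 40 mM aldehyde, and average droplet velocities over 120 s.

**Does this apply to other setups?**

The vortices occur with continuous, opposed feeds and emulsifier-stabilised droplets. Replacing either feed with water still leaves circulation. A single 7 µL dose of water or 2 M NaCl, however, leaves droplets motionless on a layer about 1 mm deep. A single dose of base drives them away, likely by Marangoni flow, since covering the surface prevents it. Clustering after that dose still needs both precursors.

Do not assume that dilute feeds, matched densities or thinner films remove the background flow. Run the omissions there too, and credit your surfactant only with what disappears or clearly weakens in both.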